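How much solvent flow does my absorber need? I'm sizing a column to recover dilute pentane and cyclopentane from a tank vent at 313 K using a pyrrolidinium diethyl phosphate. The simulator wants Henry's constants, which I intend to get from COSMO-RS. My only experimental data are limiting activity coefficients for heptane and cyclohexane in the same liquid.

Those Henry's constants arise as γ∞ times vapor pressure, so minimum solvent flow scales with γ∞. Calculate it first with the cheapest level, BP-SVP-AM1, usually closest for hydrocarbons in such liquids, though low. BP-TZVP would undersize the flow further. BP-TZVPD-FINE, preferable for alcohols, ketones and ethers, could oversize it about tenfold for pentane.

Reports vary between labs, so try all three against your heptane and cyclohexane values, counting ion pairs as single molecules. Choose the smallest root mean square ln(predicted/measured) per family, then check your design with γ∞ doubled.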